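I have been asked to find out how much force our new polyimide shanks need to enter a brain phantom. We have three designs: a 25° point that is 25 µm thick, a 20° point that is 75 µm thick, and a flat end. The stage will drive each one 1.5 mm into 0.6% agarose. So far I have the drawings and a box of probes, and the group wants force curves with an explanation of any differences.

My first thought is to average the curves and compare tips, but the slope after puncture can depend mostly on how the gel breaks. A straight crack advances at nearly constant force. Branched conical cracks go with compression of the gel ahead, and the slope can be tens of times steeper or more. Friction also makes force climb, so I need pictures and a friction check before I explain anything.

I will start with a guess from tip angle and the longest dimension of first contact. The thin point should cut straight, the flat end should make cones, and the thick point could do either. Labs disagree about sharp probes, so I must check these guesses in our gel.

Next I will run full-depth pilots, including the flat end, and choose a load cell with generous margin above the largest force.

The step I cannot skip is filming with DiI, at 2 mg/mL in ethanol, which enters cracks but not intact gel. I must allow for staining that lags by seconds. I will also compare actual penetration with stage travel, since they nearly match for straight cracks, while penetration falls well short with cones.

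For each trial I will fit the slope before puncture, Ki, and after it, Ke, and calculate φ = Ke/Ki. Values below about 0.3 suggest a straight crack. Higher values could mean cones or friction, so the film decides the mode. I will classify trials before averaging and flag any that switch partway, or the thick point's mean might describe none of its insertions.

Finally, I will record withdrawal, where a substantial pull suggests friction or adhesion. Lubrication can cut peak force severalfold, but it might change the crack too, so any bare and lubricated comparison needs film of both.

My report will note that these modes are unconfirmed in living brain, and that peak phantom force alone should not choose our design.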